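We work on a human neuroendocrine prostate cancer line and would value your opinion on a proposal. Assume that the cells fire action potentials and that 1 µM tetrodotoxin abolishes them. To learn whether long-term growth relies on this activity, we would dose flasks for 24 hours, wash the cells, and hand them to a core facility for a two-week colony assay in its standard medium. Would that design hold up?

Dosing the flask before handover is the natural first choice, but tetrodotoxin washes off, so the facility would be growing cells that are free to fire. In excitable mouse small-cell lung cancer cells, that sequence can raise colony formation even though uninterrupted block lowers it. The increase isn't established in human cells, so treat it as a risk to check in yours.

Prepare three arms: vehicle, 24 hours of drug followed by washout, and drug maintained throughout. Wash them identically, return the third to 1 µM tetrodotoxin immediately, and seed equal viable numbers. Supply drug-containing medium for that arm's feeds, and include a non-excitable line, which should be unaffected.

If the washout arm matches or exceeds vehicle, pretreatment cannot stand in for sustained inhibition. If both drug arms suppress equally, pretreatment may serve for a two-week assay. If neither changes growth, confirm firing and its block under the facility's conditions.

Until that comparison supports the shortcut, have the facility keep the drug in for the full two weeks.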